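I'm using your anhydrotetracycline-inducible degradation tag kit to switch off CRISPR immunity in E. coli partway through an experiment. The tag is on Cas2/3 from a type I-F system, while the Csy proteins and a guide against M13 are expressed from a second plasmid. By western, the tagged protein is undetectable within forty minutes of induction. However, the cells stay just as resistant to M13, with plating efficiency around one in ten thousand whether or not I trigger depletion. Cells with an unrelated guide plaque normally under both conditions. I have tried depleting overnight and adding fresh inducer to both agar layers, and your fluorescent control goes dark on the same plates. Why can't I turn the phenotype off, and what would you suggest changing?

Depletion looks fine. Most likely, the Csy complex suppresses M13 just by binding, so resistance doesn't need Cas2/3. To check, plaque M13 on cells carrying Csy and the guide but no Cas2/3 gene.

- If they stay resistant, move the tag to a Csy subunit such as Csy1, confirming that it still protects before depletion. Alternatively, induce AcrIF1, which blocks DNA binding. AcrIF3 won't help, since it acts on Cas2/3.
- If they plaque normally, Cas2/3 below your western's detection limit is probably sufficient, so weaken its promoter or ribosome binding site.

To keep your current tagged construct, switch to transformation with a multicopy target plasmid, where efficient interference needs Cas2/3. Csy alone can partly interfere there too, so expect depletion to restore colonies only to the Csy-only level. You could also screen for an M13 guide that protects only when Cas2/3 is present, but binding even at a neutral insert can stop this phage.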